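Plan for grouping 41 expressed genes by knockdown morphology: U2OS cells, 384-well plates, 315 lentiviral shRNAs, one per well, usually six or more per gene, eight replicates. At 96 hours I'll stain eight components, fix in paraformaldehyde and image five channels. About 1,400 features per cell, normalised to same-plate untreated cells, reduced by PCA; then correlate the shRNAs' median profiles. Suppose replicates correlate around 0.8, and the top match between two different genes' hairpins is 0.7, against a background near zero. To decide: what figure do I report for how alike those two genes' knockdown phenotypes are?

Let's ask what a hairpin does to a cell. It lowers its intended target, but its seed also represses many other transcripts, as a microRNA would. A 1,400-feature profile picks up both effects. Both repeat in every replicate, so our 0.8 shows that the reagent is reproducible without showing which effect we measured.

For 0.7 to describe the genes, on-target effects would have to dominate. In broad shRNA profiles, seed effects commonly rival or exceed them, so hairpins sharing a seed tend to look more alike than hairpins sharing a gene. We have also picked the best of roughly 48,000 cross-gene pairs. Even random sequences would give about a dozen pairs with identical six-base seeds, while leaving the overall background near zero.

So we should not report 0.7 as the genes' similarity. It describes two hairpins and most likely reflects shared off-target activity. We compare their seeds, allowing for shifted processing, then check whether each gene's different-seed hairpins agree with one another. If they do, we report the median correlation across all different-seed pairs between the two genes, which will probably be far lower. If they don't, we have no defensible gene-level figure and need CRISPR perturbation or rescue to get one.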